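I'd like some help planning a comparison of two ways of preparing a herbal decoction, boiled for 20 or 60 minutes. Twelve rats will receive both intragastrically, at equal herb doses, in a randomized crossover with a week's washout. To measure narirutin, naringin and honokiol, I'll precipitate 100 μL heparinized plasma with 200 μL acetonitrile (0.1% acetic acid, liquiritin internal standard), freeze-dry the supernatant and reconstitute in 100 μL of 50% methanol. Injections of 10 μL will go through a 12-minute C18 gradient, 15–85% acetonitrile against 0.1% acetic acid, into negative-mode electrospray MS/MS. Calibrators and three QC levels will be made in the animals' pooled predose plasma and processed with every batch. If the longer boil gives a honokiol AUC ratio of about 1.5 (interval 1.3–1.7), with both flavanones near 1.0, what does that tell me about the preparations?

Each rat receives both preparations at the same herb dose, so stable differences between animals in absorption and clearance largely cancel. Randomizing the order protects against period effects, and a week is ample washout for compounds cleared over hours. An interval of 1.3–1.7 therefore supports a real difference in exposure.

The internal standard deserves a moment's thought, because liquiritin is a constituent of licorice, which appears in many decoctions. If yours contains it, absorbed liquiritin could add to the internal standard peak in dosed samples, and calibrators made in predose plasma would not correct for that. However, all three analytes are divided by the same peak. A difference large enough to inflate the honokiol ratio by half should also push up both flavanones, given their overlapping time courses. They remain near 1.0, so both would need to have fallen by just the amount that hides the artefact. That makes the internal standard an unlikely explanation.

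The pattern also makes chemical sense. Narirutin and naringin are glycosides that enter hot water fairly readily, so their extraction may be nearly complete by 20 minutes. Honokiol is lipophilic and can leave the bark more slowly. Plasma AUC alone cannot separate a larger amount in the decoction from better absorption or reduced first-pass metabolism, although assaying the two liquids would show how much is explained by content.

Your result would mean that, for the same amount of herb, the 60-minute preparation gives rats about 50% more systemic exposure to unconjugated honokiol, plausibly 30–70% more, with little apparent change in narirutin or naringin exposure. Greater honokiol extraction is the simplest explanation.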